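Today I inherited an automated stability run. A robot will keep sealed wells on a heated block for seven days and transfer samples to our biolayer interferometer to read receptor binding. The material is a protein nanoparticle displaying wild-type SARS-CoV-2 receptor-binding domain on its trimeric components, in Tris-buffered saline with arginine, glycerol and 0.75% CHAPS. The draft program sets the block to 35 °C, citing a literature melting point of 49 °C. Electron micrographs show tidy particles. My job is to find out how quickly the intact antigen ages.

A melting temperature (Tm) describes a protein together with its buffer. The scaffolded domain melts around 49 °C without detergent but around 37 °C with 0.75% CHAPS. Our block would therefore sit inside the transition, and the sensors would be reporting on antigen that had spent the week partly unfolded. I cannot count on particle assembly to protect it.

Before editing the program, I need a curve for our own material. CHAPS is only the likely cause of that 12 °C difference, as other buffer components may matter. Findings elsewhere also go both ways, so each new protein or detergent needs its own scan.

First, I will heat the formulated sample and a detergent-free control from 20 to 95 °C while collecting tryptophan emission. I want two readings from the barycentric mean wavelength: the first departure from baseline, and the steepest point of that first transition, which is Tm.

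Next, I will set the block beneath the departure point, trying 10–12 °C under Tm. That should mean about 25 °C, which is also my fallback without a scan. As a check, the two-state unfolded fraction is 1/(1 + exp[(ΔH/R)(1/T − 1/Tm)]), using kelvin and R = 8.314 J/mol/K. With Tm at 37 °C and an illustrative unfolding enthalpy of 300,000 J/mol, I get roughly a third unfolded at 35 °C and 1% at 25 °C. I have no storage evidence to justify compromising at 28–34 °C.

Then I will schedule readings for days 0, 1, 3 and 7, each beside a freshly thawed −70 °C reference. If the response sinks early, I will suspect excess heat. If it holds, I still need the melting curve, since domains could refold in the cooler assay plate.

Finally, I will not let the micrographs vouch for folding. Particles can look unaggregated for weeks after binding starts to decline.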